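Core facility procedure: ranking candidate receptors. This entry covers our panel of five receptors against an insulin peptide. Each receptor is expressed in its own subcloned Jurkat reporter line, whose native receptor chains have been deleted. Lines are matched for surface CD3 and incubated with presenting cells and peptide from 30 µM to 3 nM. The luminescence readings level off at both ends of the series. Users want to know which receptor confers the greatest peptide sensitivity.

The light from a well is the summed output of its cells, and here they all signal through the same receptor. When a well instead holds a polyclonal population, the sum can conceal a few high-avidity clones. They produce a faint response at very low doses while scarcely changing the half-maximal concentration (EC50), and finding them takes picomolar dilutions and a last-positive-dose readout. With one receptor per line, that mixture is absent, so use the standard fit on the existing range.

1. Run all five lines with one batch of presenting cells and one peptide dilution series, because differences in presentation shift apparent sensitivity.
2. Fit a four-parameter logistic curve to each line. Leave the top and bottom free, because reporter brightness varies between subclones.
3. View each fit over its raw readings, since a pipetting error can drag the midpoint.
4. Repeat on three days and average the log EC50 values, because wells on one plate do not capture daily variation.
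5. Rank receptors from lowest to highest EC50, giving confidence intervals so that users can see which differences are uncertain.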